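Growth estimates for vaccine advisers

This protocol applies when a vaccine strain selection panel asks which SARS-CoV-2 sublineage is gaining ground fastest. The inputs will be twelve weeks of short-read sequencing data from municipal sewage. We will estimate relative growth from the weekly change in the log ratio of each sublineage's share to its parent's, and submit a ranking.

1. Estimate shares with WEPP. One-barcode-per-lineage fits misallocate abundance between relatives even at good depth, probably because circulating genomes differ from their root and share neighbors' mutations. Losing a common parent wrecks your ratio.
2. Supply a complete, lineage-labeled mutation-annotated tree spanning all twelve weeks, since omitted lineages go undetected.
3. Let WEPP select haplotypes, fit them, merge those under 0.5%, add neighbors and refit. Fitting haplotypes alone does not ensure better accuracy.
4. Sum by lineage afterward, and rank growth from those totals.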